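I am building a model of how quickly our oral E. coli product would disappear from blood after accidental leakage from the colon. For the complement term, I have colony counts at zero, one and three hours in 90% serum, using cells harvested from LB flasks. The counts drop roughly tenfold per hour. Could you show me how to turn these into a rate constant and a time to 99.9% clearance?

A quick fit would predict clearance in three hours, yet the rate could have the wrong sign. E. coli that serum kills after LB may multiply there after minimal medium. Repeat the time course with parallel LB and M9 glucose cultures, washed and assayed immediately. Fit k = ln[CFU(t)/CFU(0)]/t for each and use the larger value. Only a negative k gives a clearance time, ln(0.001)/k. Sparse mouse evidence favors M9 as the better guide to gut cells, so check k, if feasible, with uncultured fecal bacteria from mice colonized with your strain alone.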